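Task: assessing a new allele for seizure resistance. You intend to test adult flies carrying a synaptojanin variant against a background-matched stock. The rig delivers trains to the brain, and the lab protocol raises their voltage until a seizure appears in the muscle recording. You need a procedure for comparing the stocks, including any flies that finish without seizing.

Do not automatically score those flies as having high thresholds. AP-2µ knockdown flies seldom seize on a 5–30 V ladder but usually do on 20–30 V, probably owing to the schedule. Other genotypes can show little difference, so check each stock.

Randomize fresh variant and control flies between both ladders, run side by side with 5 V steps and five-minute rests. Compare the proportions seizing by 30 V. If starting high raises the proportion, record the phenotype as schedule-dependent and leave thresholds unassigned for low-start non-responders.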